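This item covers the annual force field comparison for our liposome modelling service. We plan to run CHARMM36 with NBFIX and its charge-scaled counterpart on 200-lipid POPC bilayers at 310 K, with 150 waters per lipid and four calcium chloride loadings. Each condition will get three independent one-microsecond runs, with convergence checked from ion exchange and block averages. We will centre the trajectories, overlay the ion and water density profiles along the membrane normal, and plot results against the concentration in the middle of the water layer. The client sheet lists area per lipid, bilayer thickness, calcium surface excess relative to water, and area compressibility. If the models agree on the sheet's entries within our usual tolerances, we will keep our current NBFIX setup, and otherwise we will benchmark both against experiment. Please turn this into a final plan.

Equal calcium loadings will not give equal free concentrations if one model binds more strongly, so a comparison by loading would put the bilayers in different solutions. Plotting against the concentration in the middle of the water layer already handles that. With 150 waters per lipid, the layer should be about 14 nm thick, enough for a plateau except at quite dilute loadings, and our profiles will show whether we have one. One ion corresponds to roughly 2 mM in this box, so the lowest concentrations may be noisy, which the replicates will reveal.

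Slow calcium release could make a trapped state look equilibrated, but we are checking exchange directly across three independent runs. Compressibility will probably converge most slowly among the structural quantities, and block averages will expose that. Both models use the same patch size and temperature, so finite-size effects should be largely shared.

Charge scaling can change the lipid headgroups as well as the ions, so a disagreement need not come from calcium binding alone. That would matter if we were assigning a mechanism, but either cause sends us to experimental benchmarking. Conversely, similar areas and thicknesses could conceal different calcium uptake. The surface excess covers that risk, and defining it relative to water removes any dependence on where we draw the interface. The models might still place the same excess at different depths, but our overlays would show it, and binding depth is not on the client sheet. Agreement would not prove accuracy, though we can be fairly confident it would mean that switching changes nothing we report.

We will go ahead as written, with 24 one-microsecond runs covering both models and four loadings. After the convergence checks, we will centre and overlay the profiles and compare the four entries at matched mid-layer concentrations. If they agree within our usual tolerances we keep NBFIX, and otherwise we benchmark both against experiment.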